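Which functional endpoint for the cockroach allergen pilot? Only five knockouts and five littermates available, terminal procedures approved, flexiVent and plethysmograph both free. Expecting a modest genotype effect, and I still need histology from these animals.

Use the flexiVent, with resistance across a methacholine dose response as your primary endpoint. Plethysmograph Penh is too indirect for a modest effect.

- Run baseline, saline, then 3.125 to 50 mg/mL in doublings, and compare area under the curve. Keep Newtonian resistance, tissue damping and elastance secondary.
- Consider terminal full-range compliance from degassed lungs instead of methacholine. It reveals dust mite deficits that baseline oscillometry misses, but is uncertain for cockroach, so first compare spare allergen and saline mice of your strain.
- Afterward, inflate the same lungs with formalin at 25 cmH₂O. Inflammation and mucus remain scorable, although methacholine can release stored mucin, so treat all ten identically. If you need lavage, use only the right lung.
- Give all ten allergen and interleave genotypes, blinded. Rehearse on spare mice, since you can't afford a failed cannulation.

Five per group reliably detects only about two standard deviations, so use this to plan the full study and treat a negative as inconclusive.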